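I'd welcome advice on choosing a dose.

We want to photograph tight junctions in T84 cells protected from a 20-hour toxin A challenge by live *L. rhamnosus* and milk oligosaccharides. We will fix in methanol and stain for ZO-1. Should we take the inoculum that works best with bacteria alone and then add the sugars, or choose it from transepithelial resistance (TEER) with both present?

**Reply**

The first way tunes a growing ingredient without its food supply. An unfed population may need a big head start, whereas a fed one can catch up from very few, so the best dose may not transfer.

That probably contributes to what happens here. Bacteria alone protect weakly, and do best at around a hundred times the combination's optimum. Borrow that dose and you risk photographing broken junctions and concluding that the treatment doesn't preserve them.

Choose with both present. Start near 10⁵ cfu/mL and test tenfold steps from 10³ to 10⁸ under toxin, alongside each ingredient alone, because synergy peaks low and vanishes above 10⁷. Stain where the combination most exceeds the summed separate effects. Healthy toxin-free TEER doesn't clear a dose, and medium at pH 5 doesn't disqualify one.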